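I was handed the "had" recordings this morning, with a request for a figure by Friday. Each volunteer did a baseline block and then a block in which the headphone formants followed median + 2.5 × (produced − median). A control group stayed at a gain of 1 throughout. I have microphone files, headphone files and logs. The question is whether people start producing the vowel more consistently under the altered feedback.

Can I describe these conditions by their settings? I would hesitate if the gain were below 1. The software would then be trying to shrink deviations that are already small, and its own estimation and filtering errors could make up much of what was left. Even a setting of zero can leave something like half.

But this gain is 2.5. The intended deviations are enlarged, so those errors are a minor part of the output, and magnification can be expected to land near its setting. Nobody received attenuation. I can use the ordinary analysis, with my usual look through the audio and tracks.

I'll average F1 and F2 over 40–60% of each vowel and convert them to cents with 1200 × log2(F / baseline median). Each trial's distance is then sqrt(c1² + c2²). I'll plot the change from baseline in stages of 15 trials and compare the groups. Since distance also responds to drift, I'll put 95% ellipse areas in a second panel. The legend can simply say "gain 2.5" and "gain 1."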